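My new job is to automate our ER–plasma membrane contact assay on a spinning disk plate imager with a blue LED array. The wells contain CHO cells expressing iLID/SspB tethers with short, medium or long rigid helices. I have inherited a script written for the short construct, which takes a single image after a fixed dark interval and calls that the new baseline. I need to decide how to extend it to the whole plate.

I cannot reuse one interval. Effective concentration suggests that the short tether holds longest, but longer rigid spacers make contacts form faster, spread further, dissolve more slowly and settle higher. The script would count those leftovers as baseline. At matched expression and light, I will record each construct's recovery at non-activating wavelengths and fit contact area to A(t) = P + (A_peak − P)exp(−k_off·t), with plateau P free. Each gets its own half-time, ln2/k_off, and no well gets another pulse until it regains its original baseline.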